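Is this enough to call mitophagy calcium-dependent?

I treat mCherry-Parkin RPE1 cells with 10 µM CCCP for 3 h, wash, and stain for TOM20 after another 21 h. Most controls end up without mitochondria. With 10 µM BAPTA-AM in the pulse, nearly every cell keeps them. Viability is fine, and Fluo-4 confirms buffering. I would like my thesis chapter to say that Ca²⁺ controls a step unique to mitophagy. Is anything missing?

You need to know whether those cells can still carry out ordinary autophagy. BAPTA-AM at 10 µM can shut down the shared degradation pathway, which would produce the same TOM20 images. Neither viability nor Fluo-4 would reveal that.

1. Bracket the dose. Compare vehicle with 2.5, 5 and 10 µM BAPTA-AM, both with and without CCCP. Load the chelator exactly as you do for imaging.
2. Measure turnover. Run each condition with and without 200 nM bafilomycin A1 for about the last 2 h of the pulse. Blot for LC3, normalize for loading, and calculate flux = LC3-II with bafilomycin − LC3-II without it. A strong band alone could mean either induction or blocked degradation.
3. Select on flux. This decision matters most. Discard any dose that shrinks the bafilomycin response relative to vehicle, however impressive its images. In cells like yours, expect 5 µM to give a weaker clearance block with flux near normal.
4. Repeat your 3 h pulse and 21 h recovery at the accepted dose. Count the percentage of cells with more than five mitochondria. If only the discarded doses work, chelation cannot support your sentence.
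5. Locate the affected step by live imaging. At 5 µM, look for reduced perinuclear clustering despite normal fragmentation and Parkin recruitment.
6. Try equimolar EGTA-AM, which has similar affinity but binds Ca²⁺ far more slowly. Inhibition by BAPTA alone suggests fast, local signals, although off-target effects remain possible.
7. Seek genetic support by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together. Knocking down one isoform can miss the effect.

The 5 µM recommendation rests on thin evidence from a single cell line. A nonsignificant difference also does not prove that flux is intact, so examine the size and uncertainty of the change across your own replicates.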